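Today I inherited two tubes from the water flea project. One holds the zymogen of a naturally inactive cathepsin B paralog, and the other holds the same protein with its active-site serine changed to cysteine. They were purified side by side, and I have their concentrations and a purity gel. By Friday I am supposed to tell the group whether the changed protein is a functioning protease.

What would count as a yes? Only the nucleophile was repaired, so the remaining substitutions could spoil E-64 inhibition or probe labeling even if catalysis is back. I'll judge against the parent instead.

The mutant might also consume itself quickly. I'll give both proteins identical, brief exposures to pepsin beads, add pepstatin, spin, and measure Z-Phe-Arg-AMC cleavage at once. I need reproducible rates that climb with processing and concentration, with the parent and a pepsin-only mock at background. A gel must show surviving processed parent. If all that holds, weak inhibition won't change my answer.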